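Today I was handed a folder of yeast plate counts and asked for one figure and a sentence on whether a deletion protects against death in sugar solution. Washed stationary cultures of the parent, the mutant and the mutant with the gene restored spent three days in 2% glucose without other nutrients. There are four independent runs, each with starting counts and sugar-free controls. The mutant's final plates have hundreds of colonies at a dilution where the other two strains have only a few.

The standard approach is to compare survival at 2% glucose alone, and its weakness is false negatives. That much sugar can hide a rescue that would show at the lowest dose giving full killing. If this mutant had died like its parent, I would want it retested near that dose before dismissing the gene.

But the mutant is already surviving far better at 2%. Masking removes apparent protection, so it cannot account for these extra colonies. I can analyze the folder as it stands.

I'll correct for dilution and divide each final count by its starting count to get survival, S. For each run, I'll calculate log10(S_mutant / S_parent), then take the mean and its 95% confidence interval. I'll do the same for the restored strain, which should sit near zero if the deletion is responsible, and check that the sugar-free controls stayed viable.

The figure will show every run on a log axis. Provided the interval and controls support it, my sentence will say that the deletion protects at 2% glucose in this background, and by how much.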